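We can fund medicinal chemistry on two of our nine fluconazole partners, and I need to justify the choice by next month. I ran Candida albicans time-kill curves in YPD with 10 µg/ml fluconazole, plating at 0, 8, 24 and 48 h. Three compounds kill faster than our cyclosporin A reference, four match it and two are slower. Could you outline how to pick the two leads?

Repeat the curves through 72 h with all nine compounds, and choose your leads from the final viable counts. Survivors of a fast initial kill can resume growing, as can happen with cyclosporin A itself. Choosing on speed could spend your budget on a temporary effect while discarding a compound that keeps counts down.

Start replicate cultures near 10⁵ CFU/ml, with untreated and single-drug controls. Add fluconazole plus 15 µg/ml brefeldin A as a reference for sustained killing. Plate washed cells on drug-free agar at the start and daily, even from clear cultures, using 100 µl undiluted and a wide dilution series.

Order the compounds by log₁₀(CFU at 0 h) − log₁₀(CFU at 72 h), looking for at least three logs. List 24 h killing and any rise from the lowest count separately. Compounds below 10 CFU/ml are tied, so try lower partner doses if more than two get there.

Confirm the finalists by spotting a 72 h dose matrix onto drug-free agar. Budget for exposure measurements too, because killing in broth does not establish efficacy in animals.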